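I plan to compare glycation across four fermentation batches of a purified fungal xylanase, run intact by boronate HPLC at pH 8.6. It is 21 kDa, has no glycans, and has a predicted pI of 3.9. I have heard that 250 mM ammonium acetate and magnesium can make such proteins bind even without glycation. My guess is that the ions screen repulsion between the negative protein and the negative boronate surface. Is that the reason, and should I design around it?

Yes, design around it, though your explanation remains a hypothesis. The effect itself is real for at least one protein fitting your description. Unstressed material binds heavily at 250 mM but only by a few percent at 100 mM, and 50 mM MgCl2 also raises binding. The surplus is likely nonspecifically held, unglycated protein. Whether charge screening causes it has not been established, and you can choose a buffer without knowing.

Start at 100 mM ammonium acetate, pH 8.6, with no magnesium. That protein loses little of its glycated form under these conditions, whereas weaker buffer spoils repeatability. Release the bound fraction with 400 mM sorbitol in the same buffer, followed by a 100 mM acetic acid wash.

To see whether your enzyme and column follow suit, run duplicates of unstressed and heat-glycated xylanase at both strengths. Persistent control binding, or a vanished difference, calls for intact masses of the bound and unbound fractions. Should 250 mM already give little background, retain it. If only 100 mM gives a low control with a clear, repeatable gap, estimate glycation in all four batches at 100 mM.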